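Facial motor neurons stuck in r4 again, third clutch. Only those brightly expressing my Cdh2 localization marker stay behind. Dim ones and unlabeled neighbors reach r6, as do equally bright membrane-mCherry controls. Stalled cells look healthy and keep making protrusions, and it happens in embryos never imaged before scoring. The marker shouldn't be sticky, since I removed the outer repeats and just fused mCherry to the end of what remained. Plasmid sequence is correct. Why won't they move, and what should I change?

Your marker is very likely a dominant negative. Cdh2 without its outer repeats can't adhere properly, but its tail still binds p120 and beta-catenin, probably competing with endogenous cadherins and promoting their turnover. Facial motor neurons need Cdh2 to migrate caudally, so bright cells can remain healthy and protrusive yet go nowhere. Your matched mCherry controls argue against simple expression burden.

I'd rebuild it with mCherry replacing the tail. Delete EC2 through EC4, but keep the signal peptide, prodomain, EC1, EC5, the transmembrane segment and the few charged residues after it. This is meant to pair sideways with native Cdh2 without gripping neighbors or taking catenins.

For quantitative localization, the best choice is full-length Cdh2 under its own regulation, using a validated knock-in or an established BAC line. Transplant labeled cells into unlabeled hosts if you need mosaic contrast. Overexpressed full-length Cdh2 can also arrest migration, so if you try it, compare your current DNA dose, half and a quarter. If you only need outlines, use membrane-mCherry.

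The tailless design suits cerebellar granule cells but needs checking in your neurons. Compare it with the present construct and membrane-mCherry in the same clutch. Score r4, r5 and r6 positions blind at about 48 hpf, matching membrane brightness and treating embryos as replicates. Confirm that it colocalizes and co-immunoprecipitates with differently tagged full-length Cdh2. If cells still stall, suspect interference by the remaining ectodomain and try heat-shock induction around migration onset. Mostly internal signal suggests a trafficking problem.

If even low levels perturb migration, fall back on immunostaining endogenous Cdh2 in an islet1:GFP background and film with the membrane label. An antibody recognizing the deleted region would also let you check for loss of native Cdh2 in stalled cells.

I wouldn't salvage localization data from the dim cells, because the marker may be disturbing native Cdh2 there too. Keep the plasmid, though, as it could be a useful tool for mosaic cadherin inhibition.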